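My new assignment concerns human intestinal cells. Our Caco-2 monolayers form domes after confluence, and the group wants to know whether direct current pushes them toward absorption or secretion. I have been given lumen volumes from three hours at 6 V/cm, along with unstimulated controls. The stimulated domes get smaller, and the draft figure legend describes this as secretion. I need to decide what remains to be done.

I can't call this secretion until I have seen it in a motionless sheet. In kidney monolayers, field-driven migration can deflate domes, probably by damaging their rims, and stopping it lets them inflate. That evidence rests on one cell line and one inhibitor, so I must check Caco-2 directly.

First I'll track flat monolayers at 6 V/cm. If they travel, tracking alone won't recover the true response, so I'll titrate the PI3K inhibitor LY294002 until they stop. The kidney dose, about 25 µM, is only a starting guess, and overshooting can reverse movement.

With silicone stencils removed, cultures will get an hour of pretreatment and then continuous drug. I need stimulated and sham groups, both treated and untreated. Sham motion will define "stationary" before I see any volumes, and only domes with stationary surroundings will enter the transport estimate.

Then I'll plot baseline-normalized volume against local speed. If shrinkage turns into swelling beyond treated shams as speed falls, the legend is backward. If stationary domes still shrink, I must exclude leaks before accepting secretion.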